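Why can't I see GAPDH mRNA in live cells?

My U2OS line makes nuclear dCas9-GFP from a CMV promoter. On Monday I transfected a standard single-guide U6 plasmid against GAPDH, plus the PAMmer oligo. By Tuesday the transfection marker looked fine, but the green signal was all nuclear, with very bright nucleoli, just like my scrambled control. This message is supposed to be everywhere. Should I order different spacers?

Best answer: Those bright nucleoli suggest dCas9 with no guide bound, since that is where empty protein collects. Your lone U6 cassette probably cannot keep up with CMV, however plentiful GAPDH is, and a new spacer would inherit that shortage. Keep yours and put three to six full copies of the promoter-spacer-scaffold-terminator unit on one plasmid. If you can, turn dCas9 down using doxycycline-inducible expression. Then repeat with the PAMmer. Localization is only indirect evidence, so check that nucleoli fade and the cytoplasm brightens beyond a scrambled control with equally many cassettes.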